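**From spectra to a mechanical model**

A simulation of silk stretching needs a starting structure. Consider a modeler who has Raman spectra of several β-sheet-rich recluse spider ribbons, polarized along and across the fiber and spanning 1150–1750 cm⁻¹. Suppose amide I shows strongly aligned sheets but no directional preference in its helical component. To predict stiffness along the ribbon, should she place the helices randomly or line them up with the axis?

Random placement looks like the natural choice, but it would build an unproven assumption into the predicted stiffness. A single unpolarized band never establishes disorder, and in this silk other helix-associated bands can be clearly polarized while helical amide I is not.

Before building anything, the modeler should fit each spectral pair with shared peak positions, widths and shapes. She then evaluates P = (I∥ − I⊥)/(I∥ + I⊥) from heights at 1658, 1266 and 1416 cm⁻¹. Polarization counts only if it survives changes in the number and widths of nearby peaks.

Three values near zero mean no detectable helix alignment, making random placement a reasonable starting assumption. Polarization at only 1266 and 1416 cm⁻¹ selects neither model. Two aligned helix types could be offsetting each other in amide I, but aligned sheets or other structures could also be supplying the polarized intensity.

In that event, she should treat helix orientation as unresolved, run both models and report both stiffness predictions until orientation-sensitive NMR or diffraction supports a choice.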